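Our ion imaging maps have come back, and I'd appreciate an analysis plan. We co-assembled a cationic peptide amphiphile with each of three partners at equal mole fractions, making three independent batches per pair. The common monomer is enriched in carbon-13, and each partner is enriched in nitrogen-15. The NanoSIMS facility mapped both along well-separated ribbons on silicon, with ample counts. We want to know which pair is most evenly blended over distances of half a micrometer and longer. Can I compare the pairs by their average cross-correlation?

Yes, go ahead with the samples you have. A fixed labeling scheme is risky when the labels are attached dyes such as Cy3 and Cy5, because they may disturb each monomer's assembly differently. One would then image both assignments and rely on unlabeled circular dichroism and deuterium exchange. Your labels are carbon and nitrogen isotopes, which leave charge, shape and hydrophobicity essentially unchanged. There is no reason to synthesize a reversed set.

Start by correcting the maps for drift and subtracting the natural-abundance contribution from each isotope signal. Draw a path along every isolated ribbon, avoiding crossings, and bin all profiles identically, finely enough to retain half-micrometer features.

Next, calculate the zero-shift normalized cross-correlation for each ribbon, which is the covariance of its two profiles divided by the product of their standard deviations. Check that counting noise and thickness variation are comparable across pairs, since both affect this score.

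Plot the distributions, then rank the pairs by their means, using batches as your replicates. State the length scale alongside your conclusion, because smaller blocks could remain unresolved.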